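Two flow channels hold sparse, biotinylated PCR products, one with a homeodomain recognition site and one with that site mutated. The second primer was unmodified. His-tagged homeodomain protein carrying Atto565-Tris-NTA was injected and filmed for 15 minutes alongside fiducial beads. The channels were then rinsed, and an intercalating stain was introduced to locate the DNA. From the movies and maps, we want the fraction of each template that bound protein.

A protein spot can appear at a DNA position because the protein bound the DNA, because it landed on the nearby surface, or because its label stuck to a dye on the DNA. The third route has been described qualitatively for Atto633 with Atto565-Tris-NTA. It requires a mapping dye, or possibly its bleached remnant, to be present with the protein, and is the reason for cutting such dyes off beforehand. Here the DNA carried no dye until filming was over. That route is absent, so ordinary background correction applies and no digestion is needed.

Let p be the probability that a template binds during the movie, and b the probability of an independent surface event within the scoring radius. A position stays empty only if neither occurs, so the observed fraction f satisfies 1 − f = (1 − p)(1 − b). Rearranging gives p = (f − b)/(1 − b). Because surface events also occur away from DNA, b can be measured there.

1. Use the beads to correct drift and register the final stain image to the protein movie.
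2. Keep isolated DNA spots whose brightness is consistent with single molecules.
3. Choose a colocalization radius from the measured registration offsets.
4. In each channel, calculate f as the fraction of DNA positions with at least one event.
5. Calculate b at DNA-free positions in that channel, using the same radius, detection threshold, and duration.
6. Solve for p for each template, and obtain confidence intervals by resampling both sets of positions.

The two corrected fractions can now be compared directly. Each describes binding within 15 minutes, at the concentration used, among molecules still tethered at staining. If the mutant binds nearly as often as the intact site, attraction to a mapping dye cannot be the explanation.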